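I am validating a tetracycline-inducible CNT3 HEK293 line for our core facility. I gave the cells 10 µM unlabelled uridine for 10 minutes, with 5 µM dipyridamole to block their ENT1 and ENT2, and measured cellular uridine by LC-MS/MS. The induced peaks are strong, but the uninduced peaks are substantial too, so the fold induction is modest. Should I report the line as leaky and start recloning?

Calling it leaky now could blame the cells for an inhibitor effect. Dipyridamole can raise uridine controls enough to halve the ratio, even while boosting induced signal. It may trap endogenous uridine, which LC-MS/MS also detects, though that is unproven.

Repeat with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1, alongside dipyridamole and no inhibitor. Give each its own uridine-free blanks, where a rise suggests retention. Choose the highest induced/uninduced ratio without subtracting blanks, probably with NBMPR, and then judge the line. Compare afresh for other substrates, since gemcitabine can favour dipyridamole.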